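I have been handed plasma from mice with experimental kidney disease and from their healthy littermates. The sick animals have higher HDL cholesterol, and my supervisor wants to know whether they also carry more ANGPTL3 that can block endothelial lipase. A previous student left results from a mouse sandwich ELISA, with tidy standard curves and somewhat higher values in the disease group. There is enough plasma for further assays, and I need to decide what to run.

I need to know which form went up. Only trimers appear to block this lipase, and the kit's two antibodies would also count monomers. In human serum, full-length monomer seems to be the majority, although recombinant standards are mostly trimer. That evidence is slim, so I must check it in mice. Disease could also shift the ratio, which rules out a fixed correction.

I will split one monoclonal against the mouse N-terminal domain, biotinylating half for capture and labelling half for detection. A monomer cannot bind both. My calibrator will be mouse protein confirmed as trimer on a blue native gel.

Next I will fractionate pooled plasma on Superdex 200, alone and with separate wild-type and trimerisation-defective spikes. I want one early peak that grows with wild type, while the mutant adds only to the kit's later peak. Immunoprecipitation and native gels will confirm the monomer, and purified ANGPTL3/8 will reveal cross-reaction.

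Then I can compare trimers between equally fasted groups, reporting totals and ratios too, without claiming a percentage of lipase inhibited.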